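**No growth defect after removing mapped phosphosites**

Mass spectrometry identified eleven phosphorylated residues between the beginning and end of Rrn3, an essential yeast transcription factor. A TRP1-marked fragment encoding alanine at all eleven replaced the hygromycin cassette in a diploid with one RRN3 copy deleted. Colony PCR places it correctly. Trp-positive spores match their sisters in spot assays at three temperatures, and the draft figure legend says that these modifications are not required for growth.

Sequence the complete RRN3 gene from the spores you spotted before keeping that legend, and include descendants of several independent transformants. Inspect all eleven codons, above all those distant from TRP1 or close to a fragment end. Overlapping peaks point to an additional wild-type copy.

Colony PCR cannot settle this because it reports position alone. The undeleted chromosome provides a template from which some original codons can return, making a partial mutant look like a harmless complete one. Nobody can give you a dependable frequency, so the reads must decide.

Review the dissection plates too. Expect four living spores, two of them Trp-positive. If another transformant's marked spores died, sequence its integrated copy, since it may have kept everything.

When repeated isolates lack substitutions, transform the heterozygote with a centromeric plasmid bearing the whole allele under its own promoter. Sporulate, choose haploids with both deletion and plasmid, and verify the sequence. Use the same vector carrying normal RRN3 as the control.

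Limit the legend to confirmed sites and tested conditions. Restored sites remain untested.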